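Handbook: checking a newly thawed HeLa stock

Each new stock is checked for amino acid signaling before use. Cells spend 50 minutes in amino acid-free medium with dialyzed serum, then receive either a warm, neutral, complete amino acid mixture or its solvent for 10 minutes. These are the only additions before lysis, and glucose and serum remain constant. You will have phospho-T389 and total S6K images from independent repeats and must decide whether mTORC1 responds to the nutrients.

1. Read the treatment record, because interpretation depends on how amino acids were raised. When cycloheximide is used to make them accumulate, cells also stop replacing unstable mTORC1 inhibitors, potentially including the GATOR1 subunit NPRL2. These cultures received amino acids directly and no translation inhibitor, so that concern does not apply. Proceed with ordinary quantification.
2. Select exposures within the detector's linear range and subtract local background. Saturated bands would compress any difference between fed and starved cells.
3. Divide phospho-T389 by total S6K for each sample, so that variation in the amount of kinase loaded is not mistaken for signaling.
4. Compare each fed sample with the solvent control from the same repeat. Both underwent the same starvation and handling, which isolates the effect of the mixture. If the starved band is near background, show both ratios, since a fold change would be unstable.
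5. Record a reproducible increase as an mTORC1 response to amino acids. The design supports that conclusion without any measurement of NPRL2 turnover.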